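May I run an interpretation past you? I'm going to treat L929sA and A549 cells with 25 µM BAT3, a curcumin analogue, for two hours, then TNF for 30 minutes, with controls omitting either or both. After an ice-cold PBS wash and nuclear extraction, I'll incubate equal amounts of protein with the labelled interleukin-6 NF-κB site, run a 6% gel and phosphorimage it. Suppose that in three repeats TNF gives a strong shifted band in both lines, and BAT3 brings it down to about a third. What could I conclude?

A gel shift measures how much protein in an extract can bind the probe, so the first question is whether BAT3 could weaken the band simply by yielding poorer extracts. Equal protein input makes a repeated threefold loading error unlikely. General damage would have to remove or inactivate about two thirds of the relevant nuclear material, in two different lines, within two and a half hours. Curcumin analogues can be toxic, and L929sA cells are sensitive to TNF, but 30 minutes of TNF is too brief for much killing, and such extensive damage would probably show as detachment or poor protein yield. An Oct-1 or similar probe would check this cheaply and test selectivity.

Drug carried into the binding reaction is another possibility, but washing and nuclear isolation should remove most free compound. Covalent modification of NF-κB inside the cell could persist, since curcuminoids can react with thiols, but that would be a real mechanism of inhibition.

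The reasonable conclusion is that BAT3 pretreatment lowers TNF-induced nuclear binding activity at the interleukin-6 NF-κB site by about two thirds in both lines, at this dose and time. The result does not distinguish reduced IκB degradation, reduced nuclear entry and impaired DNA binding, nor does it establish selectivity or reduced interleukin-6 transcription. Immunoblots for IκBα and nuclear p65 would locate the affected step, and a p65 supershift would confirm the identity of the band.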